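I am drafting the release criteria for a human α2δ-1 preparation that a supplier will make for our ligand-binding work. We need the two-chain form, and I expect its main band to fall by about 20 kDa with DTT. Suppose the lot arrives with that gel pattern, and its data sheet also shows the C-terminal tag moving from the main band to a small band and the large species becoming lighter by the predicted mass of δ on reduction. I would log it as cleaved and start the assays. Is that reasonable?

Yes, a lot with those properties should be logged as cleaved. The case to be wary of is a processing claim that rests on band movement alone. Soluble, C-terminally truncated human α2δ-1 secreted by HEK293-EBNA cells shows an unexplained fall of about the same size while staying mostly single-chain. In that material, the reduced main species still has its C-terminus and weighs essentially what it did before.

Your supposed data sheet shows the opposite on both counts. The C-terminus departs as a separate small chain, and the remaining species is lighter by the right amount. DTT breaks disulphides and leaves peptide bonds intact, so the backbone must already have been cut. That conclusion holds whatever else influences migration in the gel.

When the lot arrives, match its number to the data sheet and run your usual incoming gel for rough purity. File the supplier's results and describe the main species as disulphide-linked α2 and δ, without attaching an exact percentage. Then release the lot and begin the binding assays.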